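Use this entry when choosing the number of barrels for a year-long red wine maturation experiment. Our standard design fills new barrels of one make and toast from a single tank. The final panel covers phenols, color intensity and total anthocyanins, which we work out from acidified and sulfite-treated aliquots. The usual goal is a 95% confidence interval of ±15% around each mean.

1. Assign separate coefficients of variation (CVs), because matched barrels can vary by 3% in phenols and color yet 30–50% in these anthocyanin values. Polymerization leaves little after the assay's subtraction, amplifying differences.
2. Solve n = (t × CV/15)² for the largest essential CV, with n − 1 degrees of freedom. Expect dozens, since replicate readings cannot replace barrels.
3. Before expanding or dropping anthocyanins, pilot HPLC or the pH-differential assay, since CVs of 3–10% need at most five barrels. Run the assays on shared aged samples, because the gap is unexplained and the evidence limited.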